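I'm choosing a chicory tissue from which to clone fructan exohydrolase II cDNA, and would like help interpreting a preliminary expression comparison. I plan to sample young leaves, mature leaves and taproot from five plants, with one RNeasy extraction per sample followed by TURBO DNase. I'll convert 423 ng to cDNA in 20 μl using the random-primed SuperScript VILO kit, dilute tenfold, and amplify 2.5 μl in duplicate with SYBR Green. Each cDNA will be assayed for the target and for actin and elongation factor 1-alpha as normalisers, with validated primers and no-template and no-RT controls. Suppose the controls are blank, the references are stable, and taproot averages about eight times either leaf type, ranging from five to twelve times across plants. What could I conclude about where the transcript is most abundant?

You could conclude that, of the three tissues at the stage sampled, taproot has the highest relative abundance of the transcript, about eight times that in either leaf type. It is the sensible source for your cDNA cloning.

An eightfold difference is about three PCR cycles, and even your smallest difference, fivefold, is more than two. With one reverse transcription per sample, you might wonder whether differences in cDNA yield could account for this. However, the target and both references are measured from the same cDNA, so a generally better or worse reaction shifts all three together and largely cancels on normalisation. The remaining variation is typically a fraction of a cycle, and random variation would not plausibly favour taproot by this much in all five plants. The blank controls also argue against genomic DNA or reagent contamination as the source of the signal.

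Go ahead with taproot harvested at the same stage, or use the remaining RNA from your highest-expressing root, and amplify the coding sequence with a proofreading polymerase.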